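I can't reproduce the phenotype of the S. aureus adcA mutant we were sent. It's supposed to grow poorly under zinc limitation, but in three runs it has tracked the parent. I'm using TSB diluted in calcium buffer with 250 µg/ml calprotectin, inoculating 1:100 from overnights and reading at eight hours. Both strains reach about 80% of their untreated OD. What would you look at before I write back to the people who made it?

My first suspicion is that the mutant is behaving correctly for this assay. S. aureus also imports zinc through staphylopine and CntABCDF, which competes well with wild-type calprotectin, so an adcA single mutant can track its parent even at high doses. Check whether the original result used TPEN, depleted medium, a cnt-deficient background or the zinc-only calprotectin variant lacking the six-histidine site. That variant can produce an adcA defect that wild type doesn't, possibly because the metals it leaves free hinder uptake through staphylopine. If they used it, you could both be right, but stay with wild type to judge AdcA's contribution against native calprotectin.

Second, the cells may not be zinc-limited enough. A parent reaching 80% of its untreated OD is only mildly stressed, and the effective calprotectin dose shifts with the TSB lot and protein prep. Try 0, 250, 500, 750 and 1,000 µg/ml, aiming to cut parent growth by at least half. A usual mix is 38% TSB and 62% buffer, with about 2 mM final calcium. Wash the inoculum, use plasticware and read every 30 minutes, since an eight-hour endpoint can miss a delay. Preculturing in Chelex-treated medium with the other metals restored also reduces stored zinc. If even the top dose does little, try fresh protein.

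A strain mix-up is less likely but quick to exclude. Restreak both from the original stocks and PCR across adcA, sequencing it if it's a point mutation. Make sure your parent is the one the mutant was made in, too.

I'd do the PCR and one plate with the calprotectin titration beside their exact condition, including zinc rescue wells (about 100 µM for the top dose). Separation at higher doses means yours was too mild, while separation only in their condition points to the assay difference.

If the genotype is right and neither separates them, send them the curves and ask for their preculture protocol, some of their medium and chelator, and an adcA cntA double mutant as a positive control, if they have one.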